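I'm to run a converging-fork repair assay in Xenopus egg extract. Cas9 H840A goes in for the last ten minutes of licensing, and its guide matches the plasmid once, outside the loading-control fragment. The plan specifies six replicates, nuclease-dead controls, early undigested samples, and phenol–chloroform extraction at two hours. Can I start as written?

Resealing will limit collapse, as anyone would point out, but the early samples let me allow for that.

What gives me pause is that the agent starting the process might also stop it finishing, as happens when excess mating donors kill the bacteria they were meant to edit. Cas9 can behave that way: five tandem targets raise collapse but suppress completed synthesis, probably because it stays on the DNA. I would then miss real repair.

That failure involves stacked targets, though, and my guide matches once, which is the arrangement known to allow detectable repair. So I'll start as written. I'll get the collapsed fraction, f, from the early samples and, across the six replicates, test whether the normalised spanning fragment exceeds 1 − f/2.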